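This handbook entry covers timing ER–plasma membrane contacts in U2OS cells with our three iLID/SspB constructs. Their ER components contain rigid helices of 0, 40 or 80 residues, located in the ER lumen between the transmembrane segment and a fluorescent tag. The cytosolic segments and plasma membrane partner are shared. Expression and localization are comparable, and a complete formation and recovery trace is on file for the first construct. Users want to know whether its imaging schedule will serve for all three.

Use the existing schedule for all three. Helix length matters when the helix lies in the bridge between the membranes. There, a longer rigid spacer makes contacts appear sooner, grow larger, disperse more slowly and settle further above baseline. These helices lie in the lumen, so the bridge has the same reach in every construct and similar kinetics are the right expectation.

1. Assign one estimated gap to the set. Count the dimerizer and any cytosolic helices on both partners, allowing 0.15 nm per helical residue, because only those parts span the gap.

2. Select cells in the usual brightness range and reuse the light settings. Higher expression enlarges contacts, and brighter activation speeds both their formation and their recovery.

3. Acquire baseline, activation and recovery for the durations on file. Use a non-activating wavelength during recovery so that imaging does not rebuild contacts. Disassembly takes minutes, well beyond relaxation of the photoswitch.

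4. Identify contacts in the plasma membrane partner's channel, since bright ER structures can be miscounted. Apply a top-hat filter and an Otsu threshold, and discard intracellular puncta present before activation.

5. Tabulate area fraction, mean size and density. Together these distinguish growth of individual contacts from an increase in their number.

6. Fit the rise with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the decline with A(t) = P + (A_peak − P)exp(−k_off·t). Leave the plateau P free as usual, because any construct may retain some contact area within the recording.

7. Report half-times as ln2/k and the residual as (P − A₀)/(A_peak − A₀). These allow comparison between cells with different peaks. Expect the three normalized curves to overlap within ordinary cell-to-cell scatter.

8. Confirm that a cell has returned to baseline before stimulating it again, so that the next response starts from rest. The 80-residue construct needs no extra waiting time on account of its helix.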